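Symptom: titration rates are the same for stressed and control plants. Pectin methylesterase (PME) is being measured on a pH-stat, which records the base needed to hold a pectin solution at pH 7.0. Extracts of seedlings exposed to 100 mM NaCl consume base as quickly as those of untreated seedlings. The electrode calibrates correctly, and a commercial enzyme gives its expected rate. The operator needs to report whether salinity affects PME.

Likely cause: The titrator measures the enzyme under the ionic conditions of the vessel, and those of the cell wall were lost at extraction. Salt is thought to boost the activity of PME already present, so equal rates in a common substrate solution are unsurprising.

Remedy: Re-extract at least three independent samples in 500 mM KCl, omitting NaCl. Titrate each extract twice, once in ordinary substrate and once with 100 mM NaCl added to the vessel. Hold protein, extract volume and temperature constant. Adjust the pH after adding salt, and subtract a boiled-extract blank for each solution. A higher rate with salt indicates direct stimulation. Follow up with a concentration series, allowing for sodium from the substrate and titrant.

Confirmation: Prepare pectin from seedlings harvested after 24 hours with or without salt, and spot 5 µg total sugar on nitrocellulose. Probe with 2F4 and LM18. Look for increased binding, indicating fewer methyl esters, that lessens when plants also receive the inhibitor epigallocatechin gallate.

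Reporting: Give salt stimulation, extractable activity and wall changes separately. Describe activation in the plant as inferred, and do not claim that it is specific to sodium.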